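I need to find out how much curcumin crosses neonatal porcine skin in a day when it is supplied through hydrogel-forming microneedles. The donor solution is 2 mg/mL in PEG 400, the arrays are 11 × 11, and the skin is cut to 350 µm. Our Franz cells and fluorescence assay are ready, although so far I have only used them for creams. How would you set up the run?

The usual approach is to weight the array, using mesh so that liquid reaches the backing, but a loose weight can let the needles slip out. They need the skin's water to swell, and PEG 400 cannot substitute, so those cells deliver nothing.

Use the cell clamp to retain the array instead. Fix your skin beneath a 0.5 mm steel ring, which provides swelling space. With dental wax underneath, press the array into the skin inside the ring for 30 seconds. Put a stiff, open steel grid across both, seat the donor on it, and clamp the whole assembly to the receiver. Now pipette in 1 mL of curcumin solution and seal the top.

Choose the receiver co-solvent level from measured solubility, start sampling by 15 minutes, and include cells without needles. Afterwards, check that the needles are swollen and still seated, and that methylene blue shows every hole. The spacer thickness has not been widely tested, so rehearse with your own arrays first.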